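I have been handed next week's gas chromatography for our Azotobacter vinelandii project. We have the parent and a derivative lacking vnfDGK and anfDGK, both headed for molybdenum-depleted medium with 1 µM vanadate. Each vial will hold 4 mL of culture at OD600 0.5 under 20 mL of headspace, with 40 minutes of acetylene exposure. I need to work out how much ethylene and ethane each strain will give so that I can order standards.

I should order standards for parent-level output from both strains, with ethane near 0.6% of ethylene. The genotype suggests a blank, but that guess could be ten to a hundred times too low. The mutant accumulates NifDK and keeps its vanadium cofactor genes, so its NifDK plausibly runs on FeV-co.

Headspace ppm is about 25 × rate × OD600 × culture mL × minutes / headspace mL. A planning rate of 1.6 nmol/min/mL at OD600 1 gives me 160 ppm ethylene and 1 ppm ethane. I will inject 50 µL for ethylene and 500 µL for ethane, using Porapak N at 60°C, and take background from cell-free vials.

Someone will suspect leftover Mo. I will therefore strip the medium with Mo-starved cells, passage three times without Mo, and check by ICP-MS for cellular Mo below 0.7 pmol per mL at OD600 1. That much would support only about a tenth of my expected rate.

The evidence is thin, so I will pilot both strains first. Ethane alone will not tell me which protein is working.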